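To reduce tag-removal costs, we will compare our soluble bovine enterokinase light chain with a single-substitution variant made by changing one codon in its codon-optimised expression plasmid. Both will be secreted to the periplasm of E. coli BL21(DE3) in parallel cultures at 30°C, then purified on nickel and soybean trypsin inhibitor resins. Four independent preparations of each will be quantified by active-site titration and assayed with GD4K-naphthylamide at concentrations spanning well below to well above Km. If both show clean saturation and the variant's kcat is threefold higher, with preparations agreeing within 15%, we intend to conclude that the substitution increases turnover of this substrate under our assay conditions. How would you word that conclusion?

A single substitution could readily alter translation, export or disulfide formation, so the two cultures may yield quite different amounts of correctly folded enzyme. That would undermine a comparison based on culture volume or total protein. Here, however, material that fails to fold or acquire the correct amino terminus should largely be lost by the inhibitor column, and any inactive remainder is excluded by active-site titration. Differences in yield or active fraction therefore do not masquerade as differences in kcat.

Host activities are the next possible passenger. A contaminating peptidase would have to survive two different affinity steps, cleave the enterokinase substrate efficiently, and associate consistently with the variant across four preparations. That is implausible as the source of a threefold difference. Likewise, enzyme blocked by a periplasmic inhibitor should neither bind the inhibitor resin well nor contribute free active sites. Rare mistranslation back to the parent residue could matter for a nearly dead mutant, but cannot explain one that outperforms its parent.

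In the assay, clean saturation over a range spanning Km separates a higher limiting rate from a change in Km. Both enzymes release the same product, so a common calibration error cancels in the ratio. Agreement within 15% among independent preparations leaves the effect far outside the scatter. The proposed claim is also already confined to the substrate and conditions tested, which is what these measurements support.

If the results are as described, I would state the conclusion with confidence: “The substitution increases the kcat of bovine enterokinase light chain for GD4K-naphthylamide approximately threefold under our assay conditions, based on active-site-titrated enzyme from four independent preparations of each protein, with preparations agreeing within 15%.”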